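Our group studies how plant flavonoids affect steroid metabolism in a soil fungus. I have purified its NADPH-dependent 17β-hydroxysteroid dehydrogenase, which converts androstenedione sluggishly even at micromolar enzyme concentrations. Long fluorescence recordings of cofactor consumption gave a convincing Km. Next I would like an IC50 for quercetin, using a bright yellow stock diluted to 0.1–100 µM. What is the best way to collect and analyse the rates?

A quick fluorescence curve could show negative activity or apparent activation that has nothing to do with your enzyme. Quercetin absorbs the light that excites NADPH, and inhibition at low substrate leaves very little slope. Blanks may fade faster than complete reactions, a possibility your Km measurement never tested. Separate NADPH calibrations would merely rescale those negative rates.

Quantify testosterone in stopped reactions instead, since it has essentially no background.

1. Establish that testosterone is the only product, and find how long it accumulates linearly.
2. Set up your quercetin series in triplicate with NADPH and enzyme, keeping enzyme well below the expected IC50 if possible. Add solvent-matched controls and quercetin-containing blanks without enzyme.
3. Equilibrate for three minutes at your assay temperature, then add substrate slightly below Km.
4. End every incubation after the same time, within the linear range, using 200 µL cold acetonitrile for a microplate-scale reaction.
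5. Spike with methyltestosterone as internal standard and centrifuge. Dilute the supernatant with 1 mL buffer and extract into 5 mL tert-butyl methyl ether.
6. Evaporate, then derivatise in 50 µL MSTFA/mercaptoethanol/ammonium iodide (1000:6:4, v/v/w) at 75 °C for 30 minutes.
7. Analyse by GC-MS on a nonpolar column that resolves substrate from product. Convert area ratios to concentrations using authentic testosterone standards and 1/x weighting. Set the quantification limit at a signal-to-noise ratio of 10.
8. Make sure the blanks are free of testosterone. Divide product concentration by time, and express each rate as a percentage of the solvent control.
9. Obtain the IC50 and slope factor h from activity = 100/[1 + ([I]/IC50)^h].

This workup comes from human AKR1C3 with etiocholanolone and indomethacin, so check recovery in your system. It is also uncertain how badly fluorescence will fare with quercetin. Record it during a pilot incubation and assay product from those wells. It may be usable if inhibited slopes clearly exceed their blanks and the two readouts agree.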